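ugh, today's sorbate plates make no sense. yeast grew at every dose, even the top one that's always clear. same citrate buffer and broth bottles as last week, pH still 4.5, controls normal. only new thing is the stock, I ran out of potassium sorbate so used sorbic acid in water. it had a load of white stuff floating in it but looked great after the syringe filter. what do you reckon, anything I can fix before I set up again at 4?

You almost certainly filtered out your sorbic acid, and yes, you can fix it by 4. The free acid only dissolves to about 1.6 g/L in water at room temperature, whereas the potassium salt is very soluble. That white stuff was most of your dose, so the plates got far less than you intended.

The closest match to last week is to make the potassium salt yourself. For 10 mL equivalent to 10% (w/v) potassium sorbate, stir 0.746 g of sorbic acid into 6.5 mL of 1 M KOH. Add more KOH dropwise until everything dissolves and the pH is around 7 to 8, which should take about 6.7 mL in total. Gentle warming helps. Make up to 10 mL with water and filter only once it's completely clear. That gives 0.67 M, so scale it to your usual stock strength. NaOH also works, but I'd make that stock at half strength and double the dosing volume.

If you have no base handy, dissolve the acid in ethanol at 50 mg/mL. Match the ethanol in every well, including controls, and keep it to about 1% or less, since it can add to the inhibition. That limits you to about 0.5 g/L sorbic acid, so KOH is better if your top dose is higher. Remember that 0.75 g of acid replaces 1 g of potassium sorbate.

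Before setting up, mix a little of the top dose in your buffered broth and check that it stays clear and at pH 4.5. Sorbate can nudge the pH up, which weakens it, and high doses can precipitate again at 4.5. Add the stock with good mixing, and adjust the pH if needed.

Bin the old stock and don't use today's dose results, as the real concentrations are unknown. If the top dose is clear again on the repeat, that's your confirmation. If it still grows, borrow some potassium sorbate and run it alongside with a fresh yeast culture.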